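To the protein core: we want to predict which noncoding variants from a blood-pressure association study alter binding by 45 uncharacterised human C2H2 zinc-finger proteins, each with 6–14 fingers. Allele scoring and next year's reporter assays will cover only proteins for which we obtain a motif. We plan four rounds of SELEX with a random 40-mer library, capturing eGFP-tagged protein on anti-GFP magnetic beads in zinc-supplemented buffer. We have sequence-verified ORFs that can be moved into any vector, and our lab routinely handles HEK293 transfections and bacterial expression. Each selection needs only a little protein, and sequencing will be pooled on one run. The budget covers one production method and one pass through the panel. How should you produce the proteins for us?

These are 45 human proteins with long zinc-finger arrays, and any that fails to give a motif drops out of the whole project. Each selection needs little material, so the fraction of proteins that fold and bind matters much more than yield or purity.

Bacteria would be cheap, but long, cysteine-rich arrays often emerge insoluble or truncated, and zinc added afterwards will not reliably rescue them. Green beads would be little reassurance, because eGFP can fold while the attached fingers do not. The same caution applies to HEK293 cells. Human chaperones are a reason to hope for folded protein, but they do not guarantee that what emerges from a lysate will enrich a sequence over four rounds. The small quantities also put cell-free systems within reach, including eukaryotic ones, so the choice should follow motif recovery instead of what the lab already does.

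Here deduction runs out. In the limited experimental data available, wheat germ translation has been found to work for human C2H2 arrays substantially more often than either mammalian lysate or bacterial systems. Eukaryotic folding without competing human chromatin might explain that, but it is only a possibility. Checking it would mean selecting with a few identical constructs from each source, because a blot cannot distinguish productive preparations from unproductive ones.

I would spend the single pass on coupled wheat germ reactions, with each ORF behind an SP6 promoter and an N-terminal eGFP tag. Capture the products on anti-GFP beads and wash out the template before selection with zinc present. An eGFP-only reaction will identify background motifs. I am fairly confident in the method, although perhaps half the proteins will still yield nothing.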